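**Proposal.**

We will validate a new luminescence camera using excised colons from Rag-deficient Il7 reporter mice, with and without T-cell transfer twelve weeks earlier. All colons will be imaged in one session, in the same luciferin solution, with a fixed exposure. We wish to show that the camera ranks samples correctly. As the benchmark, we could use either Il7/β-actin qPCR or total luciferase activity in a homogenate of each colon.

**Review.** Uneven substrate delivery would be most reviewers' objection, but the common luciferin bath largely answers it. My concern is that one benchmark is a quotient whose divisor may differ between groups. Such a measure follows the total only if the divisor behaves as assumed. In RNA sequencing, scaling by library size can create or hide correlations, because many genes don't rise in proportion to it.

The camera sums light from all producing cells. T cells reduce their number by reversing epithelial overgrowth, but those cells also provide much of the actin RNA, so qPCR largely cancels their disappearance. The correlation could be weak or negative, and you would reject a good camera.

Use the homogenate, and express activity per whole colon, without dividing by protein. Reconstitution can lower intestinal light while increasing Il7/β-actin. The increase probably arises because T cells consume IL-7, weakening the receptor signal that represses Il7. Since not every lab finds this, check it in your colony. After imaging, reserve a measured portion of each colon for sections and RNA, and scale the homogenate result accordingly. Count epithelial cells, then see whether light per cell moves with qPCR. Judge the camera only against total enzyme activity.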